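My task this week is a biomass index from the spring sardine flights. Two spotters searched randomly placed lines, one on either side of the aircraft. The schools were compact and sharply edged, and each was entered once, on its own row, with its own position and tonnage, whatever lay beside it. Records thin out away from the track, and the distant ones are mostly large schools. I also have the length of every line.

Fewer and larger sightings at range can mean two things, so I should settle which applies. The pattern misleads when spotters choose which loosely clustered schools form a sighting, splitting clusters near the track and merging them farther off. A detection model then makes up for fish that were never missed.

Here, though, each row is one distinct school with its own position, regardless of its neighbors. Nobody made a grouping decision, and the unit is the same at every distance. The ordinary reading holds: small schools are harder to see far away. Treating the whole searched width as uniformly covered would understate biomass.

I will go ahead with standard distance sampling. After choosing a truncation distance w, I will fit half-normal and hazard-rate detection functions with log tonnage as a covariate, compare them by AIC and check the fit. Density is then D = Σ(B/p)/(2wL), where B is each school's tonnage, p is its fitted probability of detection within w, and L is total line length. Bootstrapping the lines will give my interval.

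Schools too deep to see are still unaccounted for, so the figure stays a relative index.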